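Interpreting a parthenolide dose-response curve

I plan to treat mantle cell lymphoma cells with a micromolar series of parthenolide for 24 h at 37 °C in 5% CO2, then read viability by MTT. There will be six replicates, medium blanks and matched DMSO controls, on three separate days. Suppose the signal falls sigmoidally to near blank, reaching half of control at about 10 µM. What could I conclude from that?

I start with what separates a treated well from its references. The DMSO control matches the solvent and the blank matches the medium, but neither contains parthenolide, so any direct effect of the drug on the dye would not cancel.

Could that make this curve? Parthenolide is a thiol-reactive electrophile with no appreciable absorbance near 570 nm, and it is not a reductant that I would expect to turn MTT into formazan. Direct reduction would also raise the signal at high doses, whereas here it falls to near blank. To fake that fall, the drug would have to remove most of the dye or its product. With MTT typically at roughly 1 mM and parthenolide at 10 µM, there is about a hundredfold too little drug, and no obvious reaction for it to use. I can dismiss that.

I then wonder whether treated cells make the same amount of formazan each as control cells. Parthenolide depletes thiols and causes oxidative stress, so reducing activity could fall before the cells die, and slower growth would also lower the signal. These could shift the midpoint relative to a direct count of dead cells. However, growth arrest alone would leave the starting cells reducing dye, roughly half the control signal if they normally double daily. Almost complete loss after 24 hours is much more readily explained by extensive death than by healthy but metabolically silent cells.

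I would conclude that parthenolide reduces the viability of these cells in a concentration-dependent way, with an MTT IC50 of about 10 µM at 24 hours under these culture conditions, and is very probably cytotoxic at the upper doses. That does not mean exactly half the cells are dead at 10 µM, nor does it establish apoptosis, a molecular target or selectivity for lymphoma cells.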